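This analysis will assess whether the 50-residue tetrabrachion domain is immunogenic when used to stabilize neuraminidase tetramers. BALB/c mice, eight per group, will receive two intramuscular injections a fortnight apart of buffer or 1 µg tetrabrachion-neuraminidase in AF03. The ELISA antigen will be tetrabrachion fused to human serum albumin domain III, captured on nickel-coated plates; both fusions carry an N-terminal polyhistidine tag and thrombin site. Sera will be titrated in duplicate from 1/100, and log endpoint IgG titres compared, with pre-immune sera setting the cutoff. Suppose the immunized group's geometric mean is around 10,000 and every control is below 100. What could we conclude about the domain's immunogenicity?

The final titre counts any IgG raised by the injection that binds the coated well and survives washing. The immunogen can elicit antibodies to neuraminidase, tetrabrachion and the short leader containing the histidine tag and thrombin site. Anti-neuraminidase antibodies find no target and are washed away, while albumin domain III was never injected and should attract little binding. That leaves tetrabrachion and the leader.

Antibodies to the leader would be counted as anti-tetrabrachion, and neither buffer controls nor pre-immune sera would reveal them. To overturn the conclusion, however, they would have to supply nearly all of a titre at least a hundred times the control level. Even if they supplied nine tenths, a titre of roughly 1,000 would remain. Polyhistidine is usually a weak immunogen, and on this plate it is also the anchor, so many copies are bound to nickel and poorly accessible. The thrombin site and any unbound tags remain exposed, but they offer only a few flexible residues. Tetrabrachion, by comparison, is a stably folded, foreign, 50-residue domain presented in four copies, with adjuvant and T-cell help from the attached neuraminidase. A minor contribution from the leader is plausible, but near-total dominance is unlikely.

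Some genuine antibodies may also be lost at the plate, because epitopes spanning the neuraminidase junction are absent and others may be obscured by the albumin partner. This would lower the titre and could not create a positive result.

The reasonable conclusion is that tetrabrachion is immunogenic in BALB/c mice as part of this adjuvanted neuraminidase fusion, eliciting a clear IgG response after two doses. Wells containing albumin domain III with the same leader but no tetrabrachion would establish how much of the 10,000 belongs to the domain itself. The result does not show whether these antibodies impair the neuraminidase response, or whether people would respond similarly.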